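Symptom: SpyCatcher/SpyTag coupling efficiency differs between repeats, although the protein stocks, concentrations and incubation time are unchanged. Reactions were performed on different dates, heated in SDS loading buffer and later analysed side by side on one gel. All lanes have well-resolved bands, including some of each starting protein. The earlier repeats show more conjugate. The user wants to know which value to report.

Likely cause: The earlier samples had longer to react in loading buffer. Limited evidence suggests that coupling can continue after heat denaturation, possibly through SpyCatcher refolding. This only raises the value, so averaging the repeats preserves the bias, and heating again cannot remove it.

Remedy: Treat every stored value as a ceiling. Set up new reactions timed to end together, with the gel already prepared. Add SDS buffer, heat at 95 °C for five minutes and begin electrophoresis immediately. Report 1 − U/U0, comparing the unshifted tagged band (U) with an equally loaded unreacted control (U0).

If samples must wait: Divide an incomplete reaction and compare a portion run at once with portions given the longest intended storage and the same thawing. Also combine separately denatured partners at working concentrations, and run them before and after that storage. Any conjugate in this mixture arose after denaturation. Allow storage only when that band is negligible and the divided reaction gives matching values within replicate scatter. Check each SpyCatcher variant separately.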